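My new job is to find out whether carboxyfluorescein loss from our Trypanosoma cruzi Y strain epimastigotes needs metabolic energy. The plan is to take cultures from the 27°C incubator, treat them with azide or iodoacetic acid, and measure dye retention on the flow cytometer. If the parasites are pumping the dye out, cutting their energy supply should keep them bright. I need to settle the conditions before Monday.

The choice that matters most is temperature. My instinct is to stay at 27°C, but there both poisons shift few Y strain epimastigotes into the retaining gate, and I could mistake active export for passive leakage. At 37°C they shift around a third to a half of the cells, some three to eight times as many. So the main arm goes at 37°C, with a duplicate at 27°C to show what happens where the parasites normally grow.

1. I'll wash the cells into glucose-free PBS and divide them between the temperatures. Each arm gets an untreated control, a tube with 40 mM azide and a tube with 1 mM iodoacetic acid.
2. I'll pretreat for 60 minutes, with each arm already at its assay temperature.
3. I'll load with 5 µM carboxyfluorescein diacetate for 30 minutes at that temperature. Every tube stays in PBS, controls included, because the glucose-containing RPMI used for transport inhibitors would supply fuel again.
4. I'll read an aliquot as soon as loading ends, to see whether treated and untreated cells start out equally bright.
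5. I'll wash the remainder and allow 30 minutes of efflux in dye-free PBS, still at the assigned temperature.
6. I'll include a dead-cell stain for every treatment at 37°C, since I can't assume that warm, starved, poisoned cells remain intact.
7. I'll draw a retaining gate for each arm from its own untreated control, then calculate how much each treatment raises the percentage inside it.

When I write this up, a bigger shift mustn't become a claim of greater transporter activity. Warmth might speed export or make the poisons more potent, and that remains unsettled. My question only requires knowing whether energy-deprived cells hold more dye than their matched controls, and I'll answer it from the 37°C arm.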